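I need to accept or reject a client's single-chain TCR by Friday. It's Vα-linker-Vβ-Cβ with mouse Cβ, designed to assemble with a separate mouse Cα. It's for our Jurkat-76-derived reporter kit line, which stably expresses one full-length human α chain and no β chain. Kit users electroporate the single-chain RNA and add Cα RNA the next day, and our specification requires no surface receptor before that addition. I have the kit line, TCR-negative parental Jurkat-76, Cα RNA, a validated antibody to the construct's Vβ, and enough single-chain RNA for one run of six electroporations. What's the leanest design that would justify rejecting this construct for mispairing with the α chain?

Surface staining is a good test of pairing when a chain cannot leave the endoplasmic reticulum without its partner. That holds for an ordinary β chain, but we are dealing with an engineered one whose Vβ already has a tethered Vα. It might reach the surface to some extent alone. Vβ staining in the kit line would then breach our specification without showing that the human α chain was responsible, and we would be giving the client the wrong reason.

Mispairing is certainly plausible, since mouse Cβ can associate with human Cα and the linker does not cover that interface. The parental line gives us the comparison we need, because it lacks the α chain. If the same RNA produces surface Vβ only in the kit line, α dependence is the straightforward reading. Similar staining in both would point to escape without α.

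A blank parental sample could also mean that those cells took up RNA poorly or cannot export a receptor. Giving a second parental sample both RNAs in the same run addresses that, and shows that the antibody sees the assembled construct. Adding Cα to the kit line would tell us less, because correct and incorrect pairs would stain alike. Antibody background needs only mock-treated cells, which consume no RNA. We need no functional assay, since the specification concerns surface receptor, and the relevant time is when users would add Cα.

Run three RNA electroporations together at the kit dose: single-chain alone into the kit line, single-chain alone into parental cells, and single-chain plus Cα into parental cells. Stain live cells for Vβ the next day against mocks of each line. Reject for mispairing if the kit line is clearly positive, parental cells are negative without Cα, and Cα makes them positive. That pattern would be strong evidence.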